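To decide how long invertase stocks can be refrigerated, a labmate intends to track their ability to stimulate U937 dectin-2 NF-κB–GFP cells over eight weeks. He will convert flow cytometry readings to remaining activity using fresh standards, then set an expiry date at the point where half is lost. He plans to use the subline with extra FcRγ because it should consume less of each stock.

The expiry date rests on distinguishing full-strength ligand from partly inactive ligand, which amounts to distinguishing doses. The proposed subline does save material and shine more brightly. However, extra FcRγ also elevates resting GFP, adds noise and takes away close to half of the dose information. That makes a gradual decline harder to locate.

Before starting the storage clock, he should compare the subline with the reporter lacking extra adaptor. For each, he needs about 100,000 events spread over a blank and eight or nine concentrations of fresh invertase. He should bin the GFP values, add the entropy of dose to the entropy of GFP, and subtract their joint entropy, calculating each as −Σp log₂p. The maximum of this quantity over all dose probabilities is the channel capacity. Repeating the calculation at several resampled cell counts N and taking the intercept against 1/N corrects its sampling bias. A shuffled copy of the data should yield about zero bits.

He should run all eight weeks on the line with greater capacity, and store aliquots large enough to supply it.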